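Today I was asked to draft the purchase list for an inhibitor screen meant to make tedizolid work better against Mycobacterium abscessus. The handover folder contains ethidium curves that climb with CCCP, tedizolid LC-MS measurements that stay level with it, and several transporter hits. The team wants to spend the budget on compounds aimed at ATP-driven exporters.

I can't narrow the library yet. CCCP can raise ethidium while missing another drug's export by a proton-driven family, although evidence for this is slim. I'll first knock down each candidate, fix half the culture, and measure tedizolid. For live and fixed cells separately, I'll divide depleted by undepleted accumulation. Fixation stops pumps but preserves gross leaks, so a ratio above one only in live cells suggests efflux. Then I'll add back active or inactive protein at similar levels. If only the active version lowers accumulation, that transporter guides our purchases.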